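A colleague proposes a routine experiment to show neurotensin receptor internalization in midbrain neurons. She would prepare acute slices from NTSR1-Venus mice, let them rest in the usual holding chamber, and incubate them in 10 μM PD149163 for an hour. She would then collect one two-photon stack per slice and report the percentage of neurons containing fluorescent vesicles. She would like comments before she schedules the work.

The essential change is to image each slice before the drug as well as after. In this preparation, NTSR1-Venus lies both at the membrane and in internal puncta from the outset. Her percentage would therefore include neurons that had not responded at all. She should report how far each slice's puncta count climbs from its own starting value.

I would also try an antagonist during recovery. Cutting may release endogenous peptide that drives receptor inward, though normal receptor stores or other effects of slicing could also explain the puncta. I suggest this sequence.

1. Cut at 250 μm and allow 30 minutes in cutting solution at 33 °C.
2. Keep the slices in cutting solution containing 1 μM SR48692 until each is due on the microscope.
3. Switch to drug-free imaging solution and acquire the baseline stack. Puncta persist in antagonist, so seeing them is no reason to reject a slice.
4. Apply 10 μM PD149163 and acquire stacks at 15, 30, 45 and 60 minutes. This dose produces puncta throughout somata and processes even with antagonist carried over.
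5. Image untreated and antagonist-only slices on the same schedule.
6. Count vesicle-sized puncta and subtract each slice's baseline. Stimulated slices should pull ahead of controls by roughly half an hour.
7. Between runs, rinse parts that touched antagonist with 70% ethanol followed by water, and replace parts that touched agonist, to limit contamination of the next slice.

Whether pretreatment improves on her usual recovery remains unsettled, so her first sessions should include both, using slices from the same mice. Both sets should receive agonist, and someone unaware of the assignments should count the before and after stacks. She should retain SR48692 if it consistently yields a greater response, or a lower baseline with no loss of response speed or size. If it does neither, she should return to her usual holding chamber and carry on with the before-and-after imaging.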